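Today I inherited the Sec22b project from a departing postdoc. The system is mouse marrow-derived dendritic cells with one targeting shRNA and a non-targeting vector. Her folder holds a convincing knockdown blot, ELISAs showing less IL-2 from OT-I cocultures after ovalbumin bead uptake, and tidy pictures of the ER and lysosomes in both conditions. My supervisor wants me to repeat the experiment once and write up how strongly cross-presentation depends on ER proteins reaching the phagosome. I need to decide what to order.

Antibodies to insulin-regulated aminopeptidase (IRAP) and syntaxin 6 come first. Her pictures could look just as tidy if the storage endosomes holding those proteins were almost gone, and Sec22b shRNA can do that. IRAP trims antigenic peptides, and its compartment restrains phagosome maturation. Its absence could lower IL-2 with ER delivery working perfectly, so a straight repeat would leave the same ambiguity.

What I most need is a plot of each marker's mean intensity against leftover Sec22b in the same cell. Cells silence unevenly, so each coverslip contains its own titration. I will co-stain accordingly and collect stacks of no fewer than ten planes, using one unsaturated confocal setup throughout. Strong positive relationships for IRAP and syntaxin 6 would signal trouble. Normal staining for both would make this explanation unlikely.

I also want TAP1, which should not budge, and GM130, which may increase as Sec22b decreases. If I can fit in EEA1, a weak relationship there would show selectivity.

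The trans-Golgi pool of syntaxin 6 could mislead me. I will sum the planes, take integrated density over area within and beyond the Golgi, and compare outside-to-inside ratios across conditions to tell relocation from general loss.

If the compartment is depleted, I need a maturation assay. That means 20 minutes with ovalbumin beads, chases of zero and 40 minutes, and flow cytometry of isolated phagosomes for Rab7, LAMP1 and surviving ovalbumin. Premature marker gain with quicker antigen breakdown would look like IRAP deficiency. Calnexin on phagosomes will give me a separate measure of ER delivery. I will ask around for IRAP-knockout marrow as a reference. Buying an inhibitor would not do, because it impairs presentation while leaving maturation apparently unchanged.

How sure am I of all this? The endosome loss has been described with only one hairpin, suspected of off-target effects, and it has not been shown to drive the functional phenotype. So my last order is an shRNA-resistant Sec22b construct, and I will check that it recovers both the endosomes and IL-2 before I write about mechanism.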